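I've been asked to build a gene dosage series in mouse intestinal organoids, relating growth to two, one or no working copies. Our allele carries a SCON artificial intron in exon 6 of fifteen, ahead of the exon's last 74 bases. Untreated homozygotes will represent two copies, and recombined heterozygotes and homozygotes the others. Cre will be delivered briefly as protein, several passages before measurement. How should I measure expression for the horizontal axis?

Cre toxicity would be the usual objection to a growth assay, but the protein will be long gone by then.

The less obvious issue is that I'm treating a gene with extra splice sites as though it made only one kind of message. Extra sites allow extra products, and an assay aimed at sequence they share adds them together, useful or not.

In this allele, the cassette's donor could bypass the last 74 bases of exon 6 and land on exon 7. Primers near the end of the gene would then overstate intact mRNA. My two-copy point might really be partly deficient, and my zero-copy point might seem to retain expression. I'd overestimate how much message a given growth rate needs.

Where this happens, it can remove that stretch from some transcripts before Cre and practically all afterwards. Published alleles don't behave alike, so I have to find out about ours.

I'll plot qPCR across the junction of those 74 bases with exon 7, as 100 × 2^(−ΔΔCt) percent of true wild-type organoids, which I must add. A distant assay that reads higher would support skipping. I'll also sequence RT-PCR products from exon 5 to several later exons, since messages retaining the cassette would register at my junction too. Fortunately, the site is the kind I'd choose, because 74 isn't divisible by three. I'll verify the early stop before labelling any culture zero.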